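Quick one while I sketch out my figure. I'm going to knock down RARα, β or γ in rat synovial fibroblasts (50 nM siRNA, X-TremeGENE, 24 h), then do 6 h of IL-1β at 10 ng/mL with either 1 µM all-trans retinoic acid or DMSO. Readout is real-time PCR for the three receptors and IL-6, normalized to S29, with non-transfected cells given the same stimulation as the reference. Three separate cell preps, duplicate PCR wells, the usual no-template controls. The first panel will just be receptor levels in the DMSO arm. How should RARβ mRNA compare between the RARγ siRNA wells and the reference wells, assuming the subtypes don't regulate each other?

Let's follow the RARβ message from the gene to the bar on the plot. Both sets of wells get IL-1β and DMSO in the same medium, so any effect of those on transcription is shared. RARβ is retinoid-responsive, but we have added no retinoic acid in this arm and have assumed away regulation by RARγ. We therefore start with the same rate of production.

Next the message reaches the cytoplasm, where the RARγ siRNA could destroy it by mistake. The receptors are related, particularly in their DNA-binding regions, but efficient cleavage needs a near-perfect match over about 19 bases. A subtype-specific design normally avoids that, and we can confirm it by aligning the guide against rat RARβ. Shorter seed matches are possible, but a substantial hit on this particular transcript is unlikely.

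Then we harvest, leaving behind any cells that detached. Only one group has seen lipid and siRNA, so transfection stress could make a difference. Losing cells, or losing RNA during extraction and reverse transcription, removes RARβ and S29 together and largely cancels. To mislead us, stress would have to shift their ratio by something approaching twofold, which is unlikely in healthy cultures under these ordinary conditions. A non-targeting siRNA would let us attribute any shift that does appear.

Finally, we amplify the cDNA. Subtype-specific primers leave RARγ cDNA uncounted, so its disappearance won't pull the RARβ signal down. Basal RARβ may be scarce, which would widen the scatter, but nothing here sends it preferentially in either direction.

We should sketch RARβ in the RARγ siRNA wells at about the reference level, meaning a relative expression near 1, or 100%, and a ΔΔCt near zero. In those wells, only the RARγ bar should drop clearly.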